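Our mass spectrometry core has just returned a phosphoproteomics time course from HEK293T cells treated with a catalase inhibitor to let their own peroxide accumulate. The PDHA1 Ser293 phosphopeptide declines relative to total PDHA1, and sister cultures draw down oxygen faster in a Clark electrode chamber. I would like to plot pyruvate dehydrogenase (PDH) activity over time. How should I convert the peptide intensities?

Plot those intensities as phosphorylation only, and collect a separate activity curve. I expect it to slope downward. Accumulating peroxide can reversibly oxidize three cysteines on the DLAT subunit, restraining PDH even as Ser293 loses its inhibitory phosphate. Routine reduction and alkylation for mass spectrometry erase that information. Your electrode cannot fill the gap, because increased glutamine oxidation can speed oxygen uptake while PDH slows.

1. Harvest density-matched inhibitor and vehicle cultures at each time point.
2. Isolate their mitochondria with phosphatase inhibitors. Keep the DTT and TCEP from your proteomics workflow out of these samples, or you may reactivate the enzyme.
3. Measure PDH rate per microgram of protein and plot treated divided by vehicle. This is the curve you want.
4. Repeat the electrode runs with glutaminase active and blocked to expose glutamine's contribution.

Laboratories have not all found the same behavior, and sustained exposure may differ from a single dose. Check an early and a late point before committing to the whole series.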